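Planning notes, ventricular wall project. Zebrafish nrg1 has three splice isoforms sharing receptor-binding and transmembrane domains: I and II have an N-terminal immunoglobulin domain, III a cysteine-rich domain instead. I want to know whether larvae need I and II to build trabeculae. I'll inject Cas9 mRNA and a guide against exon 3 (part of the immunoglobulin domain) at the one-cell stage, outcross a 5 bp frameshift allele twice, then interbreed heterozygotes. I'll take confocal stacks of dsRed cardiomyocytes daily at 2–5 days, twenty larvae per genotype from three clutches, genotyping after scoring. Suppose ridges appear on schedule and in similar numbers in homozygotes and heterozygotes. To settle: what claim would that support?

Let's sketch the gene and mark which transcripts carry our lesion. Could we have disabled type III too, since it shares the receptor-binding and transmembrane exons downstream? A frameshift only affects messages that contain it, and type III starts from its own cysteine-rich exon and omits the immunoglobulin exons. Our five bases would have to hit a critical distant regulatory element, which is unlikely. Even then, normal ridges would still mean that I and II were dispensable.

Next we ask what the comparison cancels. Siblings share their rearing, reporter and much of their background, and two outcrosses thin out unlinked off-target edits. But heterozygotes carry the lesion too, so a defect common to both groups would vanish. That would require losing one copy to be as damaging as losing both, which is improbable, and the wild-type siblings from the same cross let us check. Both groups also have heterozygous mothers, but maternal product would have to last until ridges form at roughly 60 hours and sustain them through day five. That is a stretch.

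Finally, could homozygotes retain the function? A 5 bp frameshift this early should truncate I and II before the receptor-binding domain. Rescue would need substantial in-frame exon skipping or a productive downstream start, and RT-PCR across exon 3 would cheaply check for skipping. Decay of the mutant message could also upregulate related ligands. Nothing here points to that, and it would bear on why larvae manage without these isoforms more than on whether they do.

So we could claim that zygotic, immunoglobulin-containing Nrg1 isoforms I and II are not required for trabeculae to form on schedule and in roughly normal numbers through five days. We couldn't extend that to all of Nrg1, to subtle functional defects or to adult hearts. Nor would we have shown that type III does the job, since another ligand, such as Nrg2a, could supply the signal.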